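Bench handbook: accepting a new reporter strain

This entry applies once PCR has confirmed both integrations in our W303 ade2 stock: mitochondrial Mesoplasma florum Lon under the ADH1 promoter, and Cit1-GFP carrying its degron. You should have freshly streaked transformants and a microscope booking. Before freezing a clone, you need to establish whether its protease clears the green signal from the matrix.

1. Inoculate a colony into 5 mL of synthetic complete medium containing 19 mg/L adenine. Degradation requires adenine to run low, even with this promoter.
2. Avoid YPAD and extra adenine, because they make working clones look inactive.
3. Shake at 30°C and 180 rpm for 16–18 hours. Skip the usual back-dilution, since exponential cells retain their signal.
4. Let the culture redden, as this indicates adenine depletion.
5. Image beside equally aged protease-free and degron-free controls, because untagged GFP brightens during induction. Keep clones that lose most of their signal.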